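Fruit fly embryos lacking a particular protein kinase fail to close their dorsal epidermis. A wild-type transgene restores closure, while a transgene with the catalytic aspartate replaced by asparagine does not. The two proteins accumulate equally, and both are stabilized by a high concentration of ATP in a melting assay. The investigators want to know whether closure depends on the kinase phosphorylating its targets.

Rescue may need catalysis, a nucleotide-bound conformation, or both. Since Kd = [free kinase][ATP]/[bound kinase], occupancy is [ATP]/([ATP] + Kd), ignoring ADP. Assuming 2 mM ATP and a 5 µM Kd, hundredfold weakening leaves 80% bound, while thousandfold weakening leaves 29%. Equally inactive mutants can therefore differ, even when both show thermal stabilization.

So titrate ATP against at least two inactive substitutions and test each at matched expression. Any rescue shows that closure can proceed without catalysis. The occupancy explanation is unproven and labs disagree, so check which mutant retains normal regulation in embryos.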